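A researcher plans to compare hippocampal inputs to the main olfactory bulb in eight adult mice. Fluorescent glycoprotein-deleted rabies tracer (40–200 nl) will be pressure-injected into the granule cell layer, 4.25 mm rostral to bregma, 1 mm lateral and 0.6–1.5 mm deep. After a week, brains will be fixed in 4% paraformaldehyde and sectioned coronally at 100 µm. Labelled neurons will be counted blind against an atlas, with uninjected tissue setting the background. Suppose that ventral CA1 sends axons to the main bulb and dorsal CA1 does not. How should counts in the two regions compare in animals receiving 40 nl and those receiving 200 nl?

Glycoprotein-deleted rabies enters axon terminals at the injection site and travels back to their cell bodies. Without glycoprotein supplied in those cells, it cannot cross synapses. A labelled hippocampal neuron must therefore have an axon within reach of the injection, and a week is ample for its fluorescence to develop. Dorsal CA1 cannot become labelled indirectly through its connections with other labelled regions.

Volume determines how many terminals are exposed. As a rough estimate, 40 nl occupies a sphere of radius 0.2 mm and 200 nl one of radius 0.36 mm, with somewhat wider spread because the fluid moves through extracellular space. The larger injection should reach more ventral CA1 axons, although counts need not rise fivefold, since axons branch and uptake varies with placement.

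Could the larger volume reach the accessory olfactory bulb and produce misleading labelling? That structure lies at the dorsal rear of the main bulb, behind the injection site, so some contact at 200 nl is conceivable. To alter the comparison, however, it would need to receive a substantial projection from dorsal CA1. Its main inputs from the rest of the brain come from areas such as the medial and posteromedial cortical amygdala and the bed nucleus of the stria terminalis, and dorsal CA1 is not a recognised source. Any hippocampal contribution would be expected from the ventral end, adding a few cells to a region that already projects to the main bulb. Spill would therefore neither create nor erase the regional difference.

Ventral CA1 should contain clearly more labelled neurons than dorsal CA1 at both volumes, mainly on the injected side. Ventral counts should be modest at 40 nl and generally higher at 200 nl, with some scatter among the eight mice, while dorsal counts should remain at or near background in both groups.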